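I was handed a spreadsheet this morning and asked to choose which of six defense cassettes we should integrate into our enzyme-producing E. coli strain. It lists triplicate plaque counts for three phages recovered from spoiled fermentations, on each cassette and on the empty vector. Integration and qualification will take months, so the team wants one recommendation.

My choice depends on how much each cassette slows phage multiplication, and these counts mostly tell me whether a plaque can form. A cassette that cuts yield to a third could look useless here while giving about eightyfold suppression over four cycles. Tight triplicates would not warn me. I need liquid measurements for all eighteen combinations before discarding anything.

I'll first check that no cassette slows growth, which could mimic protection. Then I'll infect identically induced, density-matched exponential cultures at 0.001 phage per cell, dosing a cell-free flask for input. A pilot will adjust the three-hour shaking period so that the control amplifies at least a hundredfold without plateauing. I'll remove the cells and count phage on one permissive, undefended strain.

For each flask, R is final over input titer. My score is log10(R vector / R cassette), with uncertainty from three biological replicates, ranked within each phage.

I may see larger effects with less scatter, but that expectation rests on one abortive-infection family. I'll check it against the spreadsheet and use both assays for the recommendation.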